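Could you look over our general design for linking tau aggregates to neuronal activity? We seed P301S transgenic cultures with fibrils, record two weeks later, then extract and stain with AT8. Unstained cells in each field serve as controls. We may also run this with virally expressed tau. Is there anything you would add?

Add unseeded tau-expressing cultures, and test whether your unstained cells function like them. Extraction can strip out widespread AT8 signal induced by seeding, so you could be comparing two affected groups.

Findings vary across labs, so pilot each system by staining seeded and unseeded cultures fixed without detergent. If AT8 tells them apart, keep that preparation and score three groups blind: inclusions, early pathology (diffuse or punctate signal above unseeded levels) and apparently unaffected. If both are bright, which your viral cultures might be, classify by MC1, pFTAA or extraction, leaving out the early group.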